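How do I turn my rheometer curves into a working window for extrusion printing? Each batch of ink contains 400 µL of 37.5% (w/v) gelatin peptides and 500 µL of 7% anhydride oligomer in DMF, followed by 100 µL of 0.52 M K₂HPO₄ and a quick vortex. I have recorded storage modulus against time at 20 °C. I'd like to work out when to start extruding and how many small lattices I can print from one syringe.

Repeat the sweeps with a different addition order before scheduling anything. Concentrated phosphate creates a precipitate with the peptide, so adding it last risks cross-linking while solids remain. Your curves may therefore describe weak, nonuniform ink.

Blend the phosphate into the peptide for a minimum of 30 s, continuing until no haze remains. Then add oligomer, start the clock, vortex for 5 s and load. Extrude test lines alongside the new sweeps, since modulus alone won't define printability. Divide the interval that gives good lines by the time per lattice.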